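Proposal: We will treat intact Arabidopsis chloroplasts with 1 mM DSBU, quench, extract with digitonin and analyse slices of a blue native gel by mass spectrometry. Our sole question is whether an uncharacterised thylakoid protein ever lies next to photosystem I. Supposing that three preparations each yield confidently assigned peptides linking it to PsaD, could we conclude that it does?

Review: The sample is fixed before it is gently dissolved, an order that can leave much of it unextracted, probably because neighbouring structures become tied together. DSBU does reduce what digitonin releases from chloroplasts, so this gel may well show only part of the population. That misleads whenever a conclusion depends on abundance, or on something being absent.

This claim, however, rests on a link being present. Poor extraction can hide linked peptides but cannot create them, and the quench ensures that they formed before detergent was added. The applicants could conclude that some copies lie within linking distance of PsaD in the isolated organelle. They should proceed with digitonin as proposed.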